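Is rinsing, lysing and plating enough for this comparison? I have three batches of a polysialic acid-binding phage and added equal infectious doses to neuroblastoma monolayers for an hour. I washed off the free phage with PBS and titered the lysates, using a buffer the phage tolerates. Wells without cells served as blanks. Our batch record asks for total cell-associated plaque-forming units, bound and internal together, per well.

Yes, that is enough. Surface phage causes trouble when you want the internal count alone. In that case acid and proteases can leave infectious particles behind, so you would displace them with repeated changes of soluble polysialic acid and subtract an unlysed control. Your record asks for bound and internal phage together, so stripping would discard part of what you mean to measure. Divide plaques by the volume plated, multiply by the dilution factor and lysate volume, subtract the blank, and compare the batches at equal cell numbers.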